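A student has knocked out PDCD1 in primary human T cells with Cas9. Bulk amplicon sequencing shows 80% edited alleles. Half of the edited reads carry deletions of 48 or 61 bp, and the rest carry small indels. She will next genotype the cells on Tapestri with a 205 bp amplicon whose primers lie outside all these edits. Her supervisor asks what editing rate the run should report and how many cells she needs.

**1. What would a quick forecast of 80% get wrong?**

It assumes that intact primer sites guarantee detection. Droplet assays can substantially undercount deletions over about 40 bp in short amplicons. Her deletions leave products of 157 and 144 bp, below the roughly 170 bp where recovery becomes suspect. These may yield too few reads per cell to pass calling filters.

**2. What rate should she plan on?**

She should count on the small indels alone. Multiply the bulk edited fraction E by one minus the long-deletion share L: 0.80 × (1 − 0.50) = 40%. If missed alleles are excluded instead of scored unedited, dividing by (1 − E × L) gives 67%. She should budget on 40%, although true editing is unchanged.

**3. How should she settle the cell number?**

Evidence for this bias is thin, so she should pilot both assays on one population and compare indel-length histograms, dropping the discount if long deletions are recovered. She then divides the biallelic cells needed by the pilot's biallelic fraction and genotyping rate, remembering that missed alleles also distort zygosity.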